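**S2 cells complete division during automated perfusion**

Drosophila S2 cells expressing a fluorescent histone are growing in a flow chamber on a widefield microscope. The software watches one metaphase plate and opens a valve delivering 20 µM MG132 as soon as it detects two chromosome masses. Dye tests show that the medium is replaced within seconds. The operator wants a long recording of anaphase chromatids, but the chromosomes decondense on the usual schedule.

**Likely cause.** The trigger comes roughly 30–60 minutes too late for S2 cells. Rapid perfusion brings MG132 to the cell surface, but the remaining cyclin B is destroyed before inhibition develops. Slow uptake is suspected, although untested. An onset trigger is appropriate for human U2OS or RPE1 cells, which respond quickly.

**Remedy.** Open the valve first and select cells later.

1. Disable the trigger and store many metaphase positions in drug-free medium, regardless of how close to separation they look.
2. Collect one baseline round, switch to 20 µM MG132 and log the time. Keep the drug present.
3. Scan all positions about every five minutes for at least an hour.
4. Retain cells whose anaphase begins about 30–60 minutes after the switch. Expect earlier cells to exit and those still in metaphase afterwards to stay there.
5. Continue to at least two hours from dosing to capture an hour of arrest.

**Verification.** Evidence for this window is limited, and the yield is unknown. On your first run, confirm that retained cells keep separated, condensed chromatids long after untreated cells have rebuilt their nuclei.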